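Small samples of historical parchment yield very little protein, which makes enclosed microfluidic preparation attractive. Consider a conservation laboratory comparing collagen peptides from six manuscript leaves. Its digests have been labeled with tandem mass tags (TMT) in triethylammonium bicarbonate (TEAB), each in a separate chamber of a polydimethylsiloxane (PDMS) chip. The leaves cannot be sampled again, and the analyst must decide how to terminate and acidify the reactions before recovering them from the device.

A tag identifies its sample only if excess reagent is consumed before pooling, and the chemistry that consumes it must suit the vessel. The customary sequence of hydroxylamine and formic acid works in tubes. Within PDMS, it can darken channels and generate bubbles that push sample out of place.

Tris, whose primary amine reacts with TMT, avoids this even when TEAB is retained. The quencher should therefore be changed before the buffer or the driving pressure.

Add 200 mM Tris at pH 8 to a final 50 mM, using the following relation:

Added volume = current volume × target concentration / (stock concentration − target concentration).

Shake for one hour to allow for slow mixing. Next, double the volume with 10% formic acid, allow it to mix, pool, and desalt on C18. Each reactor must hold about 2.7 times its labeling volume.

The mechanism of the incompatibility is unproven, and no safe hydroxylamine threshold is known. Before committing irreplaceable material, run the reagents alone and confirm that acidification leaves the chambers clear.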